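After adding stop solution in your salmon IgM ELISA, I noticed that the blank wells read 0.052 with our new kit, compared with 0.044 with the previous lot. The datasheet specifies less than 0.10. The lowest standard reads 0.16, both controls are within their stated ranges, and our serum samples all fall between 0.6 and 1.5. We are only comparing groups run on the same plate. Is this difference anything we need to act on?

No, you don't need to act on it. A difference of 0.008 is ordinary variation between lots or even between plates, and 0.052 is well within the specification. Your lowest standard is clearly above the blank, both controls pass, and your samples are far above background. Any small shift also applies equally to all groups on the plate.

Analyse the results as usual against that plate's own standard curve, and note the new lot number in your records.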